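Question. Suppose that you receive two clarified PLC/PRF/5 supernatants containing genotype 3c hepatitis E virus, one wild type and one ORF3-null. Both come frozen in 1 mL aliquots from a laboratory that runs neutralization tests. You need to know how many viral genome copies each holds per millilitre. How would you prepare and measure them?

Model answer. The target lies inside a particle, and anything enclosed can be underestimated when a reagent must cross an intact covering. An insecticide can seem useless on waxy psyllids until surfactant is added, probably because too little gets in.

A covering is likely in both samples. PLC/PRF/5 cells release membrane-wrapped virus even without ORF3, so a neutralization test would require deoxycholate stripping of both stocks. Counting genomes, however, begins by destroying the particles. Ordinary extraction disrupts membrane and capsid alike, so the wrapping cannot change the answer.

Extract equal volumes directly with a standard guanidinium method, run RT-qPCR against an RNA standard curve, and report copies per millilitre.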